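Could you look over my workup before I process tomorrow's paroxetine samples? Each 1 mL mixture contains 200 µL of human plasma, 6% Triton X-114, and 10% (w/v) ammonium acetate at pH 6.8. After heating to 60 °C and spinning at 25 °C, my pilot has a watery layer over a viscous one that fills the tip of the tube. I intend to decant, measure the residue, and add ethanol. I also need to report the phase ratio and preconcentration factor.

The position of a Triton X-114 phase depends on the salt concentration, and that position determines how to collect it. At 20–30% ammonium acetate, it can lie between two aqueous layers, and the lower one must be removed by microsyringe. You are using 10%, and your viscous phase reaches the tube bottom. There is no lower aqueous layer, so your plan to decant is right.

Pour off the aqueous layer and measure its volume, Vaq. Measure the remaining surfactant volume, Vs, and then add a known amount of ethanol.

Report the phase ratio as Vs/Vaq. With volumes in microlitres, the theoretical preconcentration factor is 200/Vs relative to plasma, or 1000/Vs relative to the whole mixture. Say which you use. To account for the ethanol, replace Vs in that factor with the final diluted volume.

Run your usual spikes before and after extraction for recovery, with a separate assessment of matrix effects. You can process tomorrow's batch as proposed, and you need another pilot only if the matrix or extraction conditions change.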